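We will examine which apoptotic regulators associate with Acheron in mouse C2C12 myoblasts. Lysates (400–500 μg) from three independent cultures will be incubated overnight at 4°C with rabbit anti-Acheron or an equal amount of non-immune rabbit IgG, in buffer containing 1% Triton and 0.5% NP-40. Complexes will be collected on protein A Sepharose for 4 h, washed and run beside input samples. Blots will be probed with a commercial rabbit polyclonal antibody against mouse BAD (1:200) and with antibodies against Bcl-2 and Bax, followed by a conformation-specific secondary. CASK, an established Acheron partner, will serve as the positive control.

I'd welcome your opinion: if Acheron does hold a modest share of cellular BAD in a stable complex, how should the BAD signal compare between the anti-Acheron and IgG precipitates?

Co-immunoprecipitation recovers proteins that remain bound to the target through lysis and washing, while non-immune IgG shows what sticks to antibody and beads alone. Stable complexes generally survive these non-ionic detergents. Mouse BAD runs at roughly 23–25 kDa, near the antibody light chain, but the conformation-specific secondary largely ignores denatured IgG.

Could the polyclonal antibody be detecting another pro-death protein, such as BNIP3? That would require a shared epitope, a band at the same position, and recovery of that protein with Acheron. BAD and BNIP3 share little beyond a short, loosely conserved BH3 motif, and BNIP3 typically runs nearer 30 kDa, with a dimer around 60 kDa. Nothing here makes that confusion likely.

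The anti-Acheron precipitate should therefore show a distinct BAD band aligned with that in the input, with little or none in the IgG lane, across all three cultures. The band may be modest, since only part of the BAD pool is bound, and CASK should show the same selective recovery. The design is suitable as proposed.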